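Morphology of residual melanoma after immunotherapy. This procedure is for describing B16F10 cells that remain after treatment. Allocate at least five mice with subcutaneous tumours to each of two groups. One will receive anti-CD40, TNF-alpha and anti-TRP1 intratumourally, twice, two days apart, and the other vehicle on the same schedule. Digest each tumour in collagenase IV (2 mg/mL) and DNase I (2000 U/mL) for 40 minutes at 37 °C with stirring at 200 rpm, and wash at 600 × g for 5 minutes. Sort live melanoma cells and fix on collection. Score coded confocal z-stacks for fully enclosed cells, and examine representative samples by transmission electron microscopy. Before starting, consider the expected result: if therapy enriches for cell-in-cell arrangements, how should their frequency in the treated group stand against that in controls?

The score reflects structures present at fixation, so consider whether they could have formed during preparation. Loss of matrix attachment can prompt one tumour cell to enter another, and centrifugation brings cells into contact. Complete enclosure, however, requires sustained adhesion and active cytoskeletal work, and generally develops over hours. Here the warm step lasts 40 minutes in a stirred suspension, which hinders stable contact, and the spin lasts only five minutes. Sorting passes cells through a dilute stream, and fixation on collection prevents further engulfment. Keep suspensions cold while they await sorting, as usual.

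Both groups also undergo the same handling. To create a false enrichment, treated cells would have to complete enclosure much more often than controls within that short and unfavourable interval, which is unlikely. Cells merely pressed together will not meet the scoring criterion, since z-stacks distinguish full enclosure from overlap, and electron microscopy can confirm one cell lying within another. Preparation should therefore contribute at most a small background.

Express the result for each mouse as cell-in-cell structures per melanoma cell scored, so that tumour shrinkage does not distort the comparison, and treat the mouse as the replicate. If therapy enriches for these arrangements, their frequency should be higher in tumours given anti-CD40, TNF-alpha and anti-TRP1 than in vehicle controls, with electron micrographs showing an inner cell completely surrounded by its host.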